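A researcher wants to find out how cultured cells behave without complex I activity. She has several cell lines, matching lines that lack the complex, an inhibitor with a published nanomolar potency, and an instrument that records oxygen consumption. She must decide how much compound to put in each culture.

For simple binding, the fraction of enzyme still active at concentration C is about 1/(1 + C/K), where K gives half inhibition. A dose of 20K leaves about 5%. If K is twenty times larger in another line, that same dose leaves half. Shifts this large or larger can occur between human and mouse cells with BAY 87-2243, whereas EVP 4593 shifts little. Few lines have been characterised, so she must measure remaining activity in each of hers.

Resting cells use only part of their respiratory capacity, so she needs the uncoupled rate. Across a dose series, she adds oligomycin, then separately optimised FCCP to obtain rate F. Rotenone with antimycin A then gives the non-mitochondrial background, B. Capacity is F − B, and therefore:

Residual capacity = (F − B) with drug / (F − B) with vehicle.

Once this approaches zero, more drug only adds risk, so she takes the lowest such dose.

Nothing in this reasoning makes a large dose nonspecific. That requires its own test: over 72 hours with pyruvate and uridine, the dose should leave knockout growth unchanged.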